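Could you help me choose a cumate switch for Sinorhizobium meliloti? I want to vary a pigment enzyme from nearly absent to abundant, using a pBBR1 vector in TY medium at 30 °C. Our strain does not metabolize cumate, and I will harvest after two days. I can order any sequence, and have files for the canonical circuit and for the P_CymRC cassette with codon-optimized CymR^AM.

Inducer breakdown would be most people's concern in a soil bacterium, but your strain doesn't consume it.

I would look instead at borrowing an evolved regulator for a job that depends on silence. A gain in sensitivity may be accompanied by more output at rest. If that happens with CymR^AM in your host, you will have extra pigment at zero dose and fewer distinct steps above it.

In E. coli and Burkholderia, its S110G and A171V substitutions do increase leak and narrow titration on pBBR1. The tightest tested arrangement retains P_CymRC and the codon-optimized gene, with Ser110 and Ala171 restored. Order that version, but treat its advantage in Sinorhizobium as a suspicion. Put it and both parents on the same backbone, and titrate from a few micromolar to about 200 µM, going higher if output is still rising. Compare solvent-only pigment with an enzyme-free control. If the ranking carries over, the restored version should lie closest to that control.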